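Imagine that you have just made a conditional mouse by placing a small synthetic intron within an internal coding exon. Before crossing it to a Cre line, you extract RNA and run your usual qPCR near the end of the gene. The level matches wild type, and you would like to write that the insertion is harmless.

That number comes from every transcript carrying your amplicon, whether intact or damaged. The synthetic donor can jump to the next native exon, leaving out the split exon's tail. At a susceptible locus, it does so sometimes before Cre and almost always afterwards. Laboratories see different outcomes, and we don't know how many alleles behave this way, so examine yours. Quantify the junction between that tail and the next exon, relative to wild type, and look for a shortfall against your usual assay. When designing, make sure that losing the tail causes a frameshift.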